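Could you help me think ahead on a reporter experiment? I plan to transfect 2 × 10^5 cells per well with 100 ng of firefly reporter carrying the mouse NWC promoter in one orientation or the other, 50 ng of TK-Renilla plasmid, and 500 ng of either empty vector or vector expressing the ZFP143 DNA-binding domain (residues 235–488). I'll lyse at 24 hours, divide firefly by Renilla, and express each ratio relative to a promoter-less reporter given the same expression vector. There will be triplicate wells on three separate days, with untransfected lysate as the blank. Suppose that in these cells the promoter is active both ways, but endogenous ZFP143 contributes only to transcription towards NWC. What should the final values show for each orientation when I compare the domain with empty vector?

Let's start with what this kind of competition needs. It works for modular factors whose DNA binding can be separated from activation. ZFP143 fits, since residues 235–488 carry the zinc fingers and omit the N-terminal activation regions. The fragment should occupy the sites without doing the full protein's job. With five times as much expression plasmid as reporter, and both generally entering the same cells, we can reasonably expect competition within 24 hours, although it may be incomplete.

Reporter logic is also simplest for a one-way promoter, whereas ours shares a short stretch of DNA between two directions. Could the bound fragment obstruct reverse transcription initiation? It would need to cover a start site or exclude another factor that the native protein leaves alone. But we are replacing ZFP143 with a smaller protein on the same sites, so a large new obstruction is unlikely. Relief of competition between directions could lift the reverse signal, but nothing given suggests a limiting shared resource.

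Finally, dual-luciferase normalisation assumes that the Renilla control ignores our treatment. If the domain halved TK activity, every raw ratio would double. However, the promoter-less reporter receives the same expression vector, so that factor cancels in our final values. We just need its firefly signal to sit comfortably above the untransfected blank, because a near-zero denominator would make both orientations unstable.

We should therefore see both orientations well above the promoter-less value of one with empty vector, though not necessarily equally active. With the domain, the NWC-facing value should fall, probably remaining above one because competition is partial and other factors contribute. The opposite orientation should stay about the same. Expressed as domain divided by empty vector, we expect clearly less than one towards NWC and approximately one in reverse.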